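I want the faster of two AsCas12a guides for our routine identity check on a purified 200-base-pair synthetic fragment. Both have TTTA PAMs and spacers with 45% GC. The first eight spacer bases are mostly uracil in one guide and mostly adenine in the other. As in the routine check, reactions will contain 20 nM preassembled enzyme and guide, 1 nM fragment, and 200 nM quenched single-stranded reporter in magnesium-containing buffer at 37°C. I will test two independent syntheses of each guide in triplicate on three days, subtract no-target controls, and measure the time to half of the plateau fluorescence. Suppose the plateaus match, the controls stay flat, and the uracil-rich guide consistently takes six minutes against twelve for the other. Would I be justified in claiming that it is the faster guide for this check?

A time to half plateau is only a fair measure of speed if both reactions are heading for the same endpoint. A guide that stalled early could reach its own halfway mark sooner while producing less signal. Here the plateaus match, so I am comparing the time needed to cleave about the same amount of reporter. The flat controls also rule out appreciable cleavage without target, whether from a contaminating nuclease or from the enzyme preparation itself.

Could I be comparing a good batch of RNA with a poor one? Truncated or inaccurately quantified guide would lower the amount of working complex, but that accident would have to fall the same way in both independent syntheses. A twofold gap that holds over three days is also hard to blame on pipetting or temperature, and six minutes is long compared with any ordinary delay in starting the reader.

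The reporter deserves a moment, because it is DNA and is present at ten times the concentration of the complex. If it is rich in thymine, it could pair with the adenine-rich seed and compete with the fragment. A short run of such pairs would be weak at 37°C, although I cannot exclude some effect without considering the reporter sequence. The guides might also fold differently, load with different efficiencies or activate the enzyme to different degrees. All of these would matter if I wanted to say that uracil in the seed speeds target recognition, which two guides could not establish anyway. But the routine check uses this same reporter, buffer and fragment at these same concentrations. Any such effect will be there every time I run it, so it belongs to the performance I am trying to measure.

I am therefore confident in calling the uracil-rich guide the faster one for this check. I would report six minutes against twelve under these conditions, without attributing the difference to a mechanism, and adopt that guide with no further experiments.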